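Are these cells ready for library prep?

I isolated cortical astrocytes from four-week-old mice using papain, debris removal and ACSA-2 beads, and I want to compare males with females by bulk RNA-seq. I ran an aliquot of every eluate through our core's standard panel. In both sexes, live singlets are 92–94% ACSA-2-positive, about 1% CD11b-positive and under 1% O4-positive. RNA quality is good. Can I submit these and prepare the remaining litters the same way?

Eluates like yours contain whatever binds ACSA-2 beads, plus a little carry-over. In juvenile mouse forebrain, O4-positive oligodendroglia can come along and make up about a third of the cells, which calls for anti-O4 depletion before ACSA-2 labelling. Your panel, however, puts them below 1% in both sexes, so an extra depletion would cost time and cells for almost no gain. Submit these samples, and prepare the remaining litters with the same protocol and the same flow check.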